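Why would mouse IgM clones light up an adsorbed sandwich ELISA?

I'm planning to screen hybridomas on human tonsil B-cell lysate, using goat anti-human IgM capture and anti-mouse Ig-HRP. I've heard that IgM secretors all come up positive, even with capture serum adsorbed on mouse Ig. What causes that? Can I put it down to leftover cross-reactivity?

Calling it cross-reactivity would mistake a possibility for an established cause. The effect is real, but either serum recognition or IgM stickiness could explain it.

Without lysate, test irrelevant mouse IgM on capture-coated, non-immune goat Ig-coated and blocked-only wells. Signal on the capture coat alone suggests recognition, while signal elsewhere too suggests stickiness.

Either way, a protein G-HRP assay with F(ab')2 capture removes all IgM signals, even genuine ones. If your control is positive, add that assay, retain anti-mouse Ig for its better subclass coverage, isotype the hits and pursue lysate-dependent IgGs.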